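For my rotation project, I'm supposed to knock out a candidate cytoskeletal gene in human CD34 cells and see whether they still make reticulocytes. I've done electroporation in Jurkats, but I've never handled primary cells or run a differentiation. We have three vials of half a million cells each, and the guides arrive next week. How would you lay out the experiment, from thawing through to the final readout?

Use one vial to practise differentiation and two for independent knockouts, ideally from different donors.

Thaw quickly, dilute dropwise, and rest for 48 hours in SFEM with SCF, FLT3L and TPO (100 ng/mL each). Electroporate Cas9 RNP into 100,000 cells per condition (Lonza P3, EO-100): two separate guides, an AAVS1 control and mock.

Differentiate in IMDM with 5% human AB serum, insulin, heparin, holo-transferrin and EPO, including IL-3 until day 7 and SCF until day 11. Feed every two to three days, staying below a million per mL. IMDM can limit enucleation, so on the practice run, move half into human plasma-like medium (HPLM) with matching supplements at day 11, and keep whichever yields more reticulocytes.

Check editing on day 4 and again late, since unedited cells can take over, and confirm protein loss. On days 14, 18 and 21, count live CD235a-positive, Hoechst-negative cells and make cytospins. Track CD49d/band 3 to distinguish delayed maturation from failed enucleation.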